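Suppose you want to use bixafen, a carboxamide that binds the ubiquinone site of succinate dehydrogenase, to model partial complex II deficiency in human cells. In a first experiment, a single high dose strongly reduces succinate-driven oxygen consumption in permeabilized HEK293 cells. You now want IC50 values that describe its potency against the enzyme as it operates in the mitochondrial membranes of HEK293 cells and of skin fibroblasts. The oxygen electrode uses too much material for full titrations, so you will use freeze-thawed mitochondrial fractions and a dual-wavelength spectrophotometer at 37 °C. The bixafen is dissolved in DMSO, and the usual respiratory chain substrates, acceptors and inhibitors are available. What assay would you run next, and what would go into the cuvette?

Bixafen binds where ubiquinone binds, so its IC50 can depend on how we collect electrons from the enzyme. Let's see what each possible acceptor would do in the cuvette.

Phenazine methosulfate takes electrons upstream of the quinone site, so it could miss much of the inhibition. The usual alternative is decylubiquinone with DCPIP, which does use that site. But the added quinone is also a competitor for bixafen's pocket. I would expect it to shift the IC50 upward, giving a number that partly reflects our choice of analogue and concentration.

You want potency against the enzyme working with its own ubiquinone. Freeze-thawed membranes retain that pool, and complex III can pass its electrons to added cytochrome c. Freezing also opens the membranes to reagents and uncouples them, so transport and membrane potential should not limit the rate. The price is having complex III in the pathway. Complex II usually controls this combined reaction, but complex III has quinone sites that bixafen might affect at high doses.

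Now consider the remaining ingredients. Albumin, often added by habit, would bind this lipophilic compound, while detergent would sequester it and disrupt the quinone pool, so both stay out. The membranes also absorb drug, which calls for similar protein loads from both cell types. DMSO should be harmless at a constant 0.5% or less. Cyanide prevents cytochrome c reoxidation and rotenone blocks complex I, with neither expected to compete appreciably at complex II.

I would therefore run succinate-cytochrome c reductase without added quinone. Into 1 mL of 20 mM potassium phosphate, pH 7.4, put roughly 20 to 30 µg of mitochondrial protein, 10 mM succinate, 3 µM rotenone, 0.3 mM cyanide and bixafen or vehicle. Incubate for ten minutes at 37 °C to allow drug binding and displacement of inhibitory oxaloacetate. Start with 50 µM oxidized cytochrome c and fit initial rates at 550 minus 540 nm against dose. Subtract a malonate blank, and check the upper bixafen doses against complex III alone using decylubiquinol. I am fairly confident this will give the membrane potency you want.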